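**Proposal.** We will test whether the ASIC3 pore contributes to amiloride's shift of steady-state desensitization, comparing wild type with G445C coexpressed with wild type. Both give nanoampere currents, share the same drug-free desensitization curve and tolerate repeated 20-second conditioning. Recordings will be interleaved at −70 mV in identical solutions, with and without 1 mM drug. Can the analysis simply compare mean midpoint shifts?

**Review.** Whenever a mutation removes a response, I ask what else it removes, since one piece of a protein can serve several purposes. Deleting a loop from a DNA-copying enzyme, for instance, can take away a hinge residue that grips DNA, making the whole loop seem necessary.

The corresponding danger is a mutant that disturbs desensitization itself. Extracellular E79A does so, and its lost drug response therefore need not mean lost binding. Your two preparations, however, start from the same drug-free curve, so that confound is absent. You are also recording where the shift is large, whereas at positive voltage it nearly vanishes.

Analyse as proposed. Fit each cell's curves with free slopes, subtract the drug midpoint from the control midpoint, and compare groups. Report a smaller mutant shift as support for a pore contribution.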